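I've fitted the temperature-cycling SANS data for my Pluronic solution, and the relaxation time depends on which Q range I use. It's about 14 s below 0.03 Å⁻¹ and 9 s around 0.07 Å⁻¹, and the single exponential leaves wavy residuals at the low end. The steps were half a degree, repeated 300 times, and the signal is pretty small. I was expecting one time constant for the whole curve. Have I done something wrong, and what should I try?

You probably haven't done anything wrong. Pluronic solutions often have more than one relaxation, and different Q ranges weight them differently. Around 0.07 Å⁻¹ you mainly see the size and contrast of individual micelles, while low Q also responds to their number, interactions and any larger aggregates. Fast chain exchange or hydration followed by slower reorganization would give both your trend and the wavy residuals, with 9 and 14 s being blends of the underlying times.

Fit all Q together with two shared time constants and free amplitudes at each Q, using about ten broad Q bands and counting-error weights. Fit heating and cooling separately at first, and allow for incomplete recovery between steps. Believe the second component if the waves disappear, the amplitudes vary smoothly with Q, and odd and even cycles give the same result. Times this close are hard to separate, so if the fit wanders, report a mean relaxation time against Q instead.

The main thing to check is the actual sample temperature, because a cell can easily take 10 s to settle. Thermal lag alone would give the same time at every Q for a small, linear response, but it could account for your faster component, and overshoot could add waves. Measure the step with a fine thermocouple in a filled cell and convolve your model with that trace.

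Drift or normalization is the other possibility. Compare the first and last hundred cycles, and remove any slow trend before folding. If you divide each frame by a measured transmission, try monitor normalization alone, since a tiny scale error can distort the response where the scattering is strongest. If the waves persist and your signal is only around 0.1% on a multiwire detector, run an identically cycled and framed solvent blank and subtract any time-dependent part, since some of these detectors add their own frame-locked modulation at low Q.

Next time, hold each temperature for at least 70 s, and longer if low Q is still creeping. Try a one-degree step as well. If the signal doubles with unchanged times, you are in the linear range and can get the same precision in a quarter of the time.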